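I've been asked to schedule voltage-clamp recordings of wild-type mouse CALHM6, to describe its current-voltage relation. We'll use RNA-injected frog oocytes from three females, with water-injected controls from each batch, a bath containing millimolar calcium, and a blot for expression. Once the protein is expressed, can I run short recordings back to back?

Endogenous currents are the obvious worry, but the batch-matched controls will show me those. Less obviously, I'd be trusting a blot for something that works only after transport, and stranded proteins look dead in a functional assay. I remember an NADPH sensor that is made perfectly well but, for unknown reasons, fails to accumulate in mitochondria when its linker is long.

In macrophages, retention inside is probably why CALHM6 gives no detectable ATP in the quick calcium-removal assay that suits CALHM1. There I'd allow three hours with poly(I:C), LPS and 1 mM ARL 67156 in normal medium.

That problem requires a channel that is missing from the surface, though. In oocytes CALHM6 does get there, and it conducts in millimolar calcium, so there's no recruitment to wait for. I'll keep the RNA dose very low, since that same conductance otherwise kills oocytes, then book a session per batch and record back to back, alternating expressing oocytes with controls.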